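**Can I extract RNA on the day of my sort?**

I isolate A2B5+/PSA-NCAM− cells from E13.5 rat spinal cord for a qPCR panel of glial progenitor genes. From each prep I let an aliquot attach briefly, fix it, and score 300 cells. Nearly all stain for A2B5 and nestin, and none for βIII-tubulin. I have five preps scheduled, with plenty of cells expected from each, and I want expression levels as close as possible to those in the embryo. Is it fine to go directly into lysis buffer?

**Best answer**

Yes, lyse them fresh. Direct lysis causes trouble when neurons carry the same surface markers as the progenitors. That happens in E15 rat dorsal telencephalon, where most A2B5+/PSA-NCAM− cells are postmitotic neurons. Tighter sorting cannot help there, so the cells need about a week on fibronectin/laminin in defined medium with bFGF, including two passages, to lose the neurons.

Your aliquots contain no βIII-tubulin+ cells, which settles the matter for your cord preps. When you see zero positives among n cells, the approximate 95% upper limit is 3/n. For 300 cells, that is about 1%. Growing them would remove almost nothing, and it could shift expression away from the embryonic state you want to measure.

Keep the cells cold after selection, pellet and rinse them, and add lysis buffer promptly. Use a similar interval between dissection and lysis for all five preps. Then check RNA quality and run the panel with your normal reference genes and no-RT controls. Carry on scoring an aliquot each time as your record of purity.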